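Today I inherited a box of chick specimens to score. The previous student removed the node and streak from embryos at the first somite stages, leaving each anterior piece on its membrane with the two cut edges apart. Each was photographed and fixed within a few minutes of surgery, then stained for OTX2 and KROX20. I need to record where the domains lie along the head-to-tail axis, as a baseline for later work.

An open slot would worry me after a day of loosely confined culture. During that time the neural halves can grow, collide and protrude backwards into the gap, carrying OTX2 behind KROX20. These specimens were fixed within minutes, so that growth and folding never took place. Closing the edges and burning a tight barrier would have added nothing. I will align each specimen with its photograph, measure whichever domains are present along the original axis, and enter those positions as the baseline in the ordinary way.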